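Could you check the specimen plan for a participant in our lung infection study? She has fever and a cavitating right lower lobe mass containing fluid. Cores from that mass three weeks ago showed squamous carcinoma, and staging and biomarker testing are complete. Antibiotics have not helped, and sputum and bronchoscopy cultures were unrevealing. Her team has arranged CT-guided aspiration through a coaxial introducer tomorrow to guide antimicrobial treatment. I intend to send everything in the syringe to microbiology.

This very mass already has a cancer diagnosis, with biomarkers complete, so your plan to give microbiology the whole sample is right.

Sharing aspirate with pathology matters when a biopsy must establish whether a lesion is malignant. Cores sometimes miss tumor, and a formalin cell block made from material drawn through the introducer on the way out may recover about half of those cancers, despite being the weaker test alone. Your participant has no missed diagnosis to recover. Fixing some of her fluid would only reduce what is available for culture.

1. Call microbiology today to agree on containers, minimum volumes and priorities if the sample is small. Tell them which antibiotics she has received.
2. Have the radiologist target the fluid and confirm the tip position on CT. Attach a 10 mL syringe to the introducer and aspirate before removing it.
3. Keep all the material sterile and unfixed. Request a Gram stain and aerobic culture, and put a portion promptly into an anaerobic bottle or transport container.
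4. Request fungal and mycobacterial cultures, inoculating the bottle directly if your laboratory accepts that. If tuberculosis is plausible, reserve fluid for PCR as well, since either test can detect cases the other misses.
5. Deliver the specimens immediately. Monitor her for pneumothorax, bleeding and spread of infection to the pleura under your usual protocol.
6. Review the results with her treating team and adjust therapy to the organisms and their susceptibilities.

Negative results will not exclude infection, especially after antibiotics. If nothing is identified and the fever continues, her team should reassess for bronchial obstruction, a collection needing drainage, or fever from the tumor itself.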